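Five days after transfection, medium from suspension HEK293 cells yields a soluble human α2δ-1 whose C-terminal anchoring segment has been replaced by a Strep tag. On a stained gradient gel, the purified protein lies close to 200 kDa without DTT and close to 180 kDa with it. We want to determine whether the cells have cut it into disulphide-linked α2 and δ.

Consider what each possible molecule would produce. In a cut molecule, only disulphides tether δ covalently, so reduction removes the tag and about 11 kDa plus glycans. In an uncut molecule, the backbone retains δ, and reduction merely adds two hydrogens per disulphide. Yet uncut soluble α2δ-1 can also run about 20 kDa lower, for unexplained reasons. Both candidates therefore fit our gel, and only tag location and true mass separate them.

It follows that we should blot both lanes for Strep. Uncut protein keeps its signal at 180 kDa, while cut protein sends it to roughly 25 kDa, a region we must retain.

We should also measure Δ = unreduced mass − reduced mass by MALDI-TOF on desalted aliquots. Retained glycans cancel in this subtraction. Uncut protein predicts Δ within about 0.1 kDa of zero, and cut protein predicts 11 kDa or more. Incomplete reduction also gives zero, so any conflict requires a denaturing repeat.

Until then, processing is unestablished, although this kind of construct is probably mostly uncut, perhaps with a small cut fraction.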